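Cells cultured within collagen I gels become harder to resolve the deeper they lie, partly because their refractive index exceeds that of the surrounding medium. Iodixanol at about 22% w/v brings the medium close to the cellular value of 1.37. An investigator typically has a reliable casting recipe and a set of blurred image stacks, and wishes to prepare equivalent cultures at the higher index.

Additives usually go into the collagen before warming, but iodixanol added this way inhibits fibril assembly. Even 3% can prevent gelation, although removing it restores the ability to set.

Cast the culture without iodixanol and incubate it at 37°C until firm, normally 30–60 minutes. Then equilibrate it in two or three changes of isotonic iodixanol medium, and image in that medium. Effects on existing fibrils are uncertain, so confirm by tilting that a soaked blank stays solid. Where iodixanol must be present during setting, use a covalently crosslinked collagen resin.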